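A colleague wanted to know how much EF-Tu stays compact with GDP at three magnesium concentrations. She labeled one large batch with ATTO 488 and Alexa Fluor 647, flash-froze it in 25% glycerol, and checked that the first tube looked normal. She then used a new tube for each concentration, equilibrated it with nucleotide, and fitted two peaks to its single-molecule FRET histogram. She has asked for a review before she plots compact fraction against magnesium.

The plot should wait, because each concentration is tied to a different thawed tube. Despite the glycerol, freezing this labeled protein can unpredictably add molecules at efficiency 0.9–1, and her first tube says nothing certain about the rest. A two-peak fit would assign those molecules to the compact state.

With an artifactual fraction f, a true compact fraction p appears as f + (1 − f)p. For illustration, 10% artifact would make 20% compact read as 28%, which could pass for a magnesium effect. How large the artifact usually gets is not established. Deleting bursts above 0.9 would also remove real compact molecules.

She should label new protein shortly before measuring, hold it unfrozen on ice in the dark, and repeat the series promptly. Replicate GDP measurements in her standard buffer will provide a reference. Any backup tube must match that reference's fraction of doubly labeled molecules above 0.9, within the replicate variation. She should also confirm that a nonhydrolyzable GTP analog favors compaction, and obtain at least three measurements from two purifications.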